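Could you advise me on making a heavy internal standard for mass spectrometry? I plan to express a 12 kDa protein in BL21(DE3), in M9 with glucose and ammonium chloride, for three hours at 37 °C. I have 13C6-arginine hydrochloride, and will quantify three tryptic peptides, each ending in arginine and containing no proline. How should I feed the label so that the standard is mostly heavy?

People usually fear that arginine label will turn up in proline, but your peptides contain none.

I would think harder about feeding a compound that the host can make for itself. It is tempting to supply just what growth requires and trust feedback to stop internal production. However, if some of the supply is spent elsewhere, the cells can fill the gap with unlabeled material. Your strain can build light arginine from glucose and ammonium, and light standard would be counted as analyte, inflating your measurements.

A biomass budget suggests 30–50 mg/L, but incorporation can be sigmoidal, staying low up to about 40 mg/L and exceeding 85% at 80–120 mg/L. Diversion into polyamines is one unproven explanation. For margin, use 100 mg/L of free arginine, which is 120 mg/L of your hydrochloride. Add it at an OD600 of about 0.6 and induce 30 minutes later.

Results differ between labs, so make a small batch first and digest it alone. Measure heavy signal as a fraction of heavy plus light for each peptide, and correct your assay for the light remainder.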